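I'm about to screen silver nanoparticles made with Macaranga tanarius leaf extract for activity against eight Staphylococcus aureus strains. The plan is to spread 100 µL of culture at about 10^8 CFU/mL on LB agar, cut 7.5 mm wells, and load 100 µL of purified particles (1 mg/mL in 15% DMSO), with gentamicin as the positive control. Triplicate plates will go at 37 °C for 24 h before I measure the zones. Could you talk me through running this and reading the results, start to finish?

The 15% DMSO stands out, since that concentration can inhibit staphylococci in broth. Here, though, each well holds only 15 µL of DMSO, which rapidly diffuses into the agar and falls below inhibitory levels. It should give no measurable zone, and the customary vehicle well will document that.

Pour plates about 4 mm deep, adjust each strain to 0.5 McFarland, spread evenly and let the surface dry. Cut the wells, resuspend the particles thoroughly, and load 100 µL (100 µg), with gentamicin and vehicle in separate wells. Allow about an hour for diffusion, then incubate upright at 37 °C for 24 h.

Check for a confluent lawn and a clear gentamicin zone in susceptible strains. Measure two perpendicular diameters, including the 7.5 mm well, and report each strain's mean and standard deviation. Clearing beyond the well means your preparation inhibits that strain. Zones may be modest because particles diffuse poorly and activity largely depends on released silver, so their size relative to gentamicin does not rank potency. Follow up with broth MICs for that.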